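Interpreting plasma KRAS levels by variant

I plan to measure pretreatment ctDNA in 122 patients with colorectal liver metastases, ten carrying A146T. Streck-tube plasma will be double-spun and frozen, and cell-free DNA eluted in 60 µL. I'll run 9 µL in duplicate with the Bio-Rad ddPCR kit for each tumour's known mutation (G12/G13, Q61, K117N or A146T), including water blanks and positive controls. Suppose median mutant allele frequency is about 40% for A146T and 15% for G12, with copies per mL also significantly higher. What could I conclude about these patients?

You could conclude that, in this cohort, patients with A146T tumours have substantially more mutant KRAS DNA in their plasma before treatment than patients with G12 tumours, indicating a higher ctDNA load.

Since each variant is measured with its own kit, it is natural to ask whether the A146T assay simply reads high. Droplet digital PCR, however, scores droplets as positive or negative at the endpoint, so moderate differences in amplification efficiency barely affect the count. Mutant and wild-type molecules are also counted in the same well. Moving an allele frequency from 15% to 40% would require nearly a fourfold distortion of the mutant-to-wild-type ratio. Stray positive droplets matter near the detection limit, typically well below 1%, and cannot supply that much signal. A gross failure to separate the droplet clusters should be evident in your plots and positive controls.

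The concentration result supports the same reading. Allele frequency can rise merely because there is less wild-type DNA in the background, but more mutant copies per mL means that there really is more tumour-derived KRAS in circulation. Both groups also share the same collection and extraction procedure.

With ten A146T patients, the size of the difference will be imprecise, so report it with a confidence interval and show the individual values. The finding is consistent with greater tumour burden or more shedding in these patients, and tumour volumes from imaging would help distinguish the two.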